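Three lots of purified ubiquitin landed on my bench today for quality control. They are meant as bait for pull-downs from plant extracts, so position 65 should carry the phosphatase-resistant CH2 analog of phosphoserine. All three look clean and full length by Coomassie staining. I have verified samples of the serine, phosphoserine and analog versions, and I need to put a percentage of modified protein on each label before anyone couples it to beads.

Mixed lots arise when other residues enter the intended site, giving proteins of nearly identical size. Phos-tag can sort them, but pKa would mislead me into seeking a small shift with a long run. The analog form can trail far behind even phosphoserine, and it can blur with extra time. That is not established for ubiquitin, so I'll check my three references. I'll stop at the earliest time that leaves the analog sharp and separate, even with the other two superimposed. Each label gets 100 × upper / (upper + lower), provided the high band matches the analog reference.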